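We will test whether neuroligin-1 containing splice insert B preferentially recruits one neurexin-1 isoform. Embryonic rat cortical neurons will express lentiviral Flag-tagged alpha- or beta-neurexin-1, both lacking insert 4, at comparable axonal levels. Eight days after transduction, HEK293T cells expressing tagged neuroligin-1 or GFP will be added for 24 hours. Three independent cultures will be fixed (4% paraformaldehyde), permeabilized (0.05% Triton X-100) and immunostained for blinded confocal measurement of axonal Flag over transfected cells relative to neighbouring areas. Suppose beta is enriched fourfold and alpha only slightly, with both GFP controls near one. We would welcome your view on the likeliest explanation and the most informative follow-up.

Your two neurexins bind neuroligin through the same LNS domain, but alpha presents it within a much larger ectodomain. Insert B, with its N-linked glycan, lies at the edge of neuroligin's binding surface and hinders alpha binding while still allowing strong binding of beta lacking insert 4.

If that reading proved wrong despite clean GFP controls, I would look first at the staining. After permeabilization, Flag reports internal as well as surface protein, so comparable axonal levels could conceal poor surface delivery of alpha. However, most alpha would have to be unavailable to turn fourfold enrichment into a slight one. Alpha-neurexin normally reaches axonal surfaces, so this seems more likely to affect the size of the difference than to create it.

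I also considered whether HEK293T cells lack a necessary postsynaptic partner. It would have to rescue alpha selectively, yet these ectodomains bind directly, and the beta result shows that your neuroligin is displayed and functional. That is a weak explanation for the preference.

The likeliest explanation is therefore real preferential recruitment of beta, because insert B restricts alpha binding. The most informative follow-up is to repeat the assay with otherwise identical neuroligin-1 lacking insert B, at matched surface expression. I expect alpha recruitment to rise substantially while beta stays strong, which would both implicate the insert and show that your alpha construct is available and functional. If alpha stays low, check its delivery by Flag staining without permeabilization.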